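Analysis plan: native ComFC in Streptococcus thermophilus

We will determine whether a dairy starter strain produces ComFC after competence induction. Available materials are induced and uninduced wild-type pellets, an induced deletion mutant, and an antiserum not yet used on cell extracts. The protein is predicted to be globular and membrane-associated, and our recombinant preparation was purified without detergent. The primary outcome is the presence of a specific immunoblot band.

The standard workflow would boil every sample and read an empty lane as low expression. Its flaw is that boiling in SDS buffer can itself remove the signal, and neither a globular fold nor detergent-free purification rules this out. A normal loading control would not expose the loss, since that protein may withstand heat. Support for the effect is limited and homologues may differ, so the first blot will compare treatments directly.

**Preparation.** All pellets will be sonicated on ice with protease inhibitors, so that lysis and protection from proteolysis do not depend on heating. Each extract will receive reducing Laemmli buffer before being split.

**Primary comparison.** One aliquot will stand at room temperature for 10–15 minutes, and its partner will spend 5 minutes at 95 °C. Material permitting, a third will spend 10 minutes at 37 °C. These settings are customary and have not been optimized. Equal amounts will be loaded promptly on the same gel, beside recombinant ComFC prepared in each way.

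**Band assignment.** We will accept a band as ComFC only if it is missing from the identically treated mutant. Apparent mass will not suffice, because migration can shift without heating.

**Decision rule.** The treatment yielding the strongest specific signal will be used to compare induced and uninduced cells. If only unheated aliquots show the band, the boiled result will be classed as a false negative, with no mechanism claimed. If boiling performs equally well, it will be retained. We will not judge the antiserum or expression level before this comparison is complete.

**Negative results.** If all treatments are blank, we will examine unboiled membranes and determine the detection limit by adding recombinant protein to unboiled extract. A continued blank will be recorded as "not detected," together with that limit. Signal from an overexpressed, tagged construct will not count as evidence of native production.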